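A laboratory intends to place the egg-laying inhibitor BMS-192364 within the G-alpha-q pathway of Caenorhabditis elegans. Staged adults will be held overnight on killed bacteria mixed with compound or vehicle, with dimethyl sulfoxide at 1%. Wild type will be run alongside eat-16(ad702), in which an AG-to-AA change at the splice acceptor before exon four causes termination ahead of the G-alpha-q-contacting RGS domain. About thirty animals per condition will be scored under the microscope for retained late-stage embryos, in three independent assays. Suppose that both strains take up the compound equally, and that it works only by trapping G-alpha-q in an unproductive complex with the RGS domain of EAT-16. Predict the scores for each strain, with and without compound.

Let's start with the direction of the pathway. G-alpha-q, which is EGL-30 in the worm, promotes egg laying, and EAT-16 restrains it by accelerating GTP hydrolysis. If the compound holds G-alpha-q in a dead-end complex with EAT-16, signalling falls and eggs stay in the uterus long enough to reach late stages. If we remove the RGS domain, we both release the normal brake and take away the partner the compound needs.

We should ask whether this allele really removes it, because splice mutants can use a nearby acceptor or retain a little correct splicing. However, the change destroys the essentially invariant AG, and we are told that the consequence is termination before the RGS domain. A truncated fragment could not form the trap. Since trapping ties up G-alpha-q molecule for molecule, we would need a substantial amount of protein with an intact RGS domain to restore sensitivity. A trace of rescued splicing is unlikely to supply that.

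We might also wonder whether the mutant's hyperactive egg laying could conceal a drug response. For an inhibitor acting elsewhere, that could matter when interpreting resistance. Here, though, the only mechanism is specified and uptake is equal, so there is no remaining action to conceal. The mutant can also move a long way upward on this score, because it starts near zero.

We therefore expect wild type on vehicle to score low, with perhaps ten to fifteen mostly early embryos per uterus and few or no late ones. Wild type on compound should score high, with most animals retaining late-stage embryos at an effective dose. The eat-16(ad702) animals on vehicle should hold only a few early embryos and essentially no late ones, and they should look the same on compound. The egg counts are rough, but the pattern is clear: only treated wild type shows marked retention.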